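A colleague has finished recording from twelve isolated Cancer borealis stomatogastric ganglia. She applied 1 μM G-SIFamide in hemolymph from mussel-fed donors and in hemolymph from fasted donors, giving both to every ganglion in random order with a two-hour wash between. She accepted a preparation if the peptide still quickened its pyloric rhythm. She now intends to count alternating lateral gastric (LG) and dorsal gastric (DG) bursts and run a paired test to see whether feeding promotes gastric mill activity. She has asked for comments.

Data like these come from the sensible habit of using each ganglion as its own control. Here, however, the first treatment changes the circuit. One exposure to G-SIFamide in hemolymph nearly eliminates later gastric mill activation for hours, while pyloric acceleration persists. Her acceptance check therefore passes desensitized ganglia, and random ordering only spreads the weakened responses across both conditions.

She should keep each ganglion's first application and compare the two groups unpaired. Her randomization makes this valid. Further preparations should run as follows.

1. Randomly assign one hemolymph type per ganglion, from donors fed an hour before or fasted at least 24 hours.
2. Enclose the desheathed ganglion in a 300–500 μL petroleum jelly well, cut descending inputs, and allow 30 minutes of rest. Exchange solutions three times at each change, and treat controls identically because static wells warm.
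3. Give saline, then 1 μM peptide in saline, for 15 minutes apiece. This dose does not detectably desensitize, whereas a 10 μM benchmark needs its own ganglia.
4. Wash with flowing saline for 60–90 minutes.
5. Give fresh, chilled hemolymph for 15 minutes, followed directly by that hemolymph with newly added 1 μM peptide for another 15.
6. Identify the rhythm from inferior cardiac bursts of a second or more, accompanied by pyloric interruptions and coordinated LG, anterior median, and DG firing. Requiring alternation would miss real rhythms because DG timing varies.
7. Drop the opening minute and label four 200-second segments rhythmic, irregular, or nonrhythmic.
8. Compare rhythmic fractions and long burst counts with ganglia as replicates. Most fresh ganglia respond in either hemolymph, so a yes/no score says little.

The feeding effect is less firmly established than the desensitization. To see the carryover herself, she can wash and repeat an identical mixture, keeping that repeat out of the main analysis.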